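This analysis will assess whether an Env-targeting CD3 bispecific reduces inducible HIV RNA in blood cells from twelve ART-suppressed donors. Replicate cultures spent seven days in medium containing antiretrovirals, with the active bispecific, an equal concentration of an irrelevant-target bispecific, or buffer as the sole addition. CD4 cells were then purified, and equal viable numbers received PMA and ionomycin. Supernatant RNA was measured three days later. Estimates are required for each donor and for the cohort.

The primary comparison will be active against control bispecific. That comparison can be hard to interpret when cells receive a PKC agonist during the treatment week, because the agonist may lower their later response and leave little for a killing agent to remove. Here the only PKC agonist, PMA, was first applied at the readout. There was no agonist pretreatment, so no agonist-only arm or grouping by agonist effect is needed.

For each donor, percentage reduction will be calculated as 100 × (1 − T/C), where T and C are the median RNA values in active and control cultures. Replicates will be compared with a rank-sum test. We will confirm that C lies far enough above the quantification limit to reveal a drop, and compare C with buffer to detect target-independent effects of CD3 engagement.

All twelve donors will be reported individually and together, with a signed-rank test on their log T/C ratios. Any decrease will be described as reduced inducible RNA, since this measurement alone does not establish that infected cells died.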